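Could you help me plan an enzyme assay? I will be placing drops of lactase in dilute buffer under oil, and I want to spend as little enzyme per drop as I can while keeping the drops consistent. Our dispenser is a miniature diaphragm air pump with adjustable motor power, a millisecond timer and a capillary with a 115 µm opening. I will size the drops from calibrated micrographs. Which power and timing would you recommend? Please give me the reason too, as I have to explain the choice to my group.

Start at full power with 10 ms pulses. For a setup like yours, expect the smallest consistent drops to be about 25 nL, at that duration or below. Lowering the power roughly doubles the minimum, because you then need longer pulses to eject reliably.

That much you can tell your group plainly. Why weak pulses must be longer is unresolved. A brief, feeble push might not overcome surface tension at the opening, or the motor might start unevenly on reduced power. Neither explanation has been established, and the calibration does not depend on either.

Leave the power at maximum and step the duration down and up to find where ejection is stable. Photograph replicates, and calculate V = πd³/6 from the diameters of intact, round drops. Do the same at a lower power with your own capillary and enzyme solution, as the figures come from a single pump design. Expect a standard deviation near 15% at both.

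Fit volume to duration over the stable range and verify with new drops. If full power yields the smaller stable drop, adopt its shortest stable pulse. If not, choose whichever reaches your dose with less scatter.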